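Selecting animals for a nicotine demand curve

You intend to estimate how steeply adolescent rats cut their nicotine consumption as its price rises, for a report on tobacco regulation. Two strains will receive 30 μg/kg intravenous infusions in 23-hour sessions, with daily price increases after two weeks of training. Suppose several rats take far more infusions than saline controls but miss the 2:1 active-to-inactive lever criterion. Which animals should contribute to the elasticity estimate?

Keep those rats running. Some adolescents with high nicotine intake begin discriminating only during escalation. Excluding them restricts elasticity estimates to early discriminators and shapes the strain comparison in acquisition.

Before escalation, choose an intake cutoff and a scoring window. Advance early passers plus rats above the cutoff that fail only discrimination. Include the latter's demand data if they reach 2:1.

Because a retest of failures can only raise the pass count, don't present the larger number as the true one. Give each strain's early and later counts, with intake for all animals.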